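When a test needs an activity plus something else, it misses cases that have only the activity. Enzymes that activate amino acids, for example, are screened by an isotope exchange that relies on their reaction reversing. A working enzyme can score zero, probably because it hardly runs backwards.

Similarly, DNA repair in yeast is scored by growth once a nutritional gene has been rebuilt. Some mutant colonies contain the correct repair yet fail to grow on the test plate, for unknown reasons. The cases share a logic, whatever their mechanisms.

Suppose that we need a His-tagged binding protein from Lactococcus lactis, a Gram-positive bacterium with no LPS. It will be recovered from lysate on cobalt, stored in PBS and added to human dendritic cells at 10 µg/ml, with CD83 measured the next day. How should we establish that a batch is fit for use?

An endotoxin test would require any stimulant also to be LPS, much as those screens require reversal or growth. Lactococcal lipoproteins would escape, and their effects could be assigned to our protein.

In protein from "endotoxin-free" E. coli, polymyxin B resin strongly reduces stimulation that TLR4 tests miss, and should be retained. Capture may depend on that host's lipid IVA, however, so success with Lactococcus is uncertain.

1. Titrate the batch for 24 hours on THP-1 reporters with added TLR4, MD2 and CD14. Other lines may underrespond despite sensing synthetic lipopeptides.
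2. If it is active, try 200 µl of resin per milligram for 8 hours at room temperature.
3. Retest at matched concentrations, alongside an identically processed empty-vector preparation.
4. If the working dose still exceeds buffer, move to mammalian expression.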